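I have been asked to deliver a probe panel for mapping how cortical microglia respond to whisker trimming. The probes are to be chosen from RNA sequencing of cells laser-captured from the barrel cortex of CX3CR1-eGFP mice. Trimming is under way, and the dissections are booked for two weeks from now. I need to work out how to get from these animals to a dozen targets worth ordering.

The instinctive move is to fix the brains, since fresh-frozen eGFP is usually dim. But my probe choices depend on good libraries, and fixation would give me less RNA, of poorer quality. Sucrose alone should keep these cells visible through ethanol and xylene.

I'll perfuse 20 ml of PBS and 20 ml of 20% sucrose in PBS, leave each brain in chilled 30% sucrose in PBS overnight, and freeze in isopentane at −40 °C. This isn't widely validated, so I'll first confirm fluorescence after drying, and RNA integrity above 8, using a spare mouse.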